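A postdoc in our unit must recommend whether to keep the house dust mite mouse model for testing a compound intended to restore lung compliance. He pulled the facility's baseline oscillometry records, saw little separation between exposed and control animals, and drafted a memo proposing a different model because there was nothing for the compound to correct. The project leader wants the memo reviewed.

The memo may discard a usable model. A deficit of about 3% by oscillometry can accompany one of about 35% measured from degassed lungs, so these records cannot establish normal compliance.

Before deciding, he should run a small terminal pilot within three days of the last exposure. He should ventilate deeply anesthetized mice on pure oxygen for five minutes, occlude for five, ramp slowly to 40 cmH₂O and deflate to −10 cmH₂O. The deflation slope around 3–7 cmH₂O will tell him whether there is a deficit to treat.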